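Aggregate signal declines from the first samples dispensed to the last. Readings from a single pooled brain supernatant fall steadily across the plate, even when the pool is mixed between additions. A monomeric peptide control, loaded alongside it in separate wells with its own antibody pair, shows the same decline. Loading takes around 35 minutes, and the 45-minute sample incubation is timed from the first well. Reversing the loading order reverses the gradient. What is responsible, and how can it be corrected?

Unequal incubation time is almost certainly responsible. The first wells get 45 minutes of capture and the last only about 10, so later wells bind less. The reversal ties the gradient to loading order, and the same decline with the monomer control argues against anything specific to aggregates.

Lay out the samples, standards and controls in a low-binding polypropylene plate first, with about 20% spare volume, then transfer them with a multichannel pipette in two or three minutes. Start the timer after the last addition, and keep the same order and pace for emptying, detection antibody, substrate and stop. Extending capture to two hours with shaking, or overnight at 4 °C, makes the remaining lag matter less, though you'll need to recheck background and curve range.

If you have to load slowly, run fewer strips at once, or empty and wash each strip exactly 45 minutes after loading it.

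Confirm the fix with the pool in the first, middle and last columns, which should agree within about 10% with no trend. If a slope survives equal timing, suspect adsorption while samples wait, and use low-binding plastics and a diluent containing carrier protein. Rerun any study samples loaded the old way, as their values depend on position.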